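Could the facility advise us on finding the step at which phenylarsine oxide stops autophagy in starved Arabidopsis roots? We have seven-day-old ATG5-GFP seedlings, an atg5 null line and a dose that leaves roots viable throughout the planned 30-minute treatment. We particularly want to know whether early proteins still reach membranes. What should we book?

Toxicity would be most people's first question, but your roots survive the dose. Think instead about whether the obvious readout, counting puncta, demands more than arrival at a membrane. Such readouts overlook whatever fails the added demand. A fluorescent marker beside a bacterial gene, for example, reveals extra gene copies only when the duplication happens to include it.

Here the added demand is crowding. With this inhibitor, puncta fade while ATG5 builds up in the membrane fraction, probably on structures too small to see. Images alone would put the block too early.

Please book the ultracentrifuge as well as the confocal, and treat the roots for both identically. Homogenize fed, starved plus vehicle, and starved plus inhibitor samples without detergent. Clear twice at 1,600 × g, then pellet at 137,000 × g for 20 minutes. Blot lysate and both fractions for ATG5 and ATG18, normalizing pellets to PIP2;7. Before assigning the step, also measure lipidated ATG8 on a 13% gel with 6 M urea, identifying it by its absence from your null.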